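To isolate a chloride channel's fast gate, physiologists use CLC-0 Y512A, whose slow gate supposedly stays open. It still closes frequently, and those closures make the fast gate seem slower to open.

To disconnect the Rpt2 tail from the yeast proteasome's core, biochemists delete its last residue. The complex seems unaffected, possibly through remaining contacts, although deleting three residues weakens it. Neither small change equals removal.

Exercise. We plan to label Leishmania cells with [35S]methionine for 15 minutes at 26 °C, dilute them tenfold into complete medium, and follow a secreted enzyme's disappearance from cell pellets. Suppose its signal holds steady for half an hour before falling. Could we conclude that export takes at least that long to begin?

Solution. The inference treats a suppressed process as absent, although its remainder could offset the change being measured. Dilution is our partial mutation: if labeling persists, arrivals could balance departures and create a false lag. In some procyclic trypanosome lines, incorporation outlasts dilution by up to 30 minutes. The cause is unproven, and Leishmania needs its own test.

Sum the enzyme's signal in cells and medium at 0, 5, 10, 20 and 30 minutes, with and without cycloheximide in the diluent. Try 10–100 µg/mL final, confirming that it halts incorporation. Unless the total is constant without it, remeasure the lag with the lowest effective dose present from the chase's start.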